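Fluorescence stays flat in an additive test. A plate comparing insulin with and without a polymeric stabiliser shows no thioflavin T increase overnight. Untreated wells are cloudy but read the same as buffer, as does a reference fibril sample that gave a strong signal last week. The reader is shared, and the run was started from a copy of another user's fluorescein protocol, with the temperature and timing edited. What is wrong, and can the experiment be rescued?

The reader is almost certainly still using fluorescein wavelengths, about 485 nm excitation and 520 nm emission, which largely miss ThT. The dead reference points to detection, and the cloudy wells suggest the insulin did aggregate. You can probably rescue the endpoint, but the overnight kinetics are lost.

1. Check the run's saved settings, then reread at about 440 nm excitation and 480 to 485 nm emission. On a filter instrument, check the dichroic too.
2. Reset the gain so the reference gives about 70% of full scale, and confirm the focal height and read direction suit your plate.
3. If the reference stays flat, test it with fresh ThT at 20 µM. If that works, the dye was omitted or degraded, so add fresh dye equally to all wells. If not, try another reader.

Once the reference responds, compare treated and untreated wells, noting the extra time elapsed. Before crediting the polymer, check that it doesn't dim the reference fibrils, and spin samples to measure soluble insulin. This also catches amorphous precipitate, which can be cloudy with little ThT signal.

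Repeat the run for lag times, since equal endpoints can hide a useful delay. Save a dedicated ThT protocol and read the reference before leaving it overnight.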